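Someone testing a polymer in sludge would assume that carbon leaving solution has been eaten. Today's reading says much of it can leave unmetabolised, probably as fragments clinging to solids, so the test overstates biodegradation. What I take from this is that a measurement adds up every route to the same signal, whichever one I care about.

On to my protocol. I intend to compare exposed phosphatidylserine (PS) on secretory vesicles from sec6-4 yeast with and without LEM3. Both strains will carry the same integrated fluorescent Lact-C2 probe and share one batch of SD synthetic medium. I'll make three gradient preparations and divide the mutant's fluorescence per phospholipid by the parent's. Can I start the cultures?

My ratio presumes a single route to the signal, and any second route would pad both numbers, pulling it towards one. Probe bound to PS is my digested carbon, and all other fluorescence is the carbon that merely went missing. I could dismiss a real defect, however well matched the cultures.

In fact, PS-free vesicles can give roughly two-thirds of the parental signal in SD, and much less in rich medium. The figure is tentative and the reason unknown, but a 25% drop might mean a 75% loss.

So I need another strain first: sec6-4 cho1Δ, which makes no PS, carrying that probe. All three go into the same SD plus 1 mM ethanolamine. Within each preparation I'll subtract its fluorescence per phospholipid from the other two, and only then divide.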